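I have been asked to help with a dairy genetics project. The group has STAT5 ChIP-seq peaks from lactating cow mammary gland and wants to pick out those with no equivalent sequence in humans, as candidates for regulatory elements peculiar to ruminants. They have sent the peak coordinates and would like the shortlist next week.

Independently built genome alignments miss different regions, even when they map equal shares of peaks. A shortlist of liftOver failures would therefore contain many cow sites with human orthologs, however permissive my settings. I will run liftOver at minMatch 0.1 and also search Ensembl's mammalian EPO alignment on matching assemblies, accepting a single base aligned to a human base. Only peaks that fail both make the shortlist. It could shrink substantially, but I have no firm figure for cattle, so I will count the rescues and check gene order around some.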